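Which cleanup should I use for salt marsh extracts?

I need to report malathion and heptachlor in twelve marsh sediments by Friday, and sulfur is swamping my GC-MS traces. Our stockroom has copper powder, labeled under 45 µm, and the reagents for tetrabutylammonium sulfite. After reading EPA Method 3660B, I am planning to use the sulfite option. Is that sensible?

Yes, go ahead with tetrabutylammonium sulfite. People dismiss copper unnecessarily when they apply the method's degradation warning to coarse, acid-activated, well-rinsed granules of 10–40 mesh, which leave most of these pesticides intact in solvent. Your bottle, however, contains particles under 45 µm. That is fine powder, exactly what the warning covers, and it could severely deplete both targets.

Follow the sulfite procedure as written, with your normal blank and matrix spikes, and make sure the sulfur peak is gone before reporting.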